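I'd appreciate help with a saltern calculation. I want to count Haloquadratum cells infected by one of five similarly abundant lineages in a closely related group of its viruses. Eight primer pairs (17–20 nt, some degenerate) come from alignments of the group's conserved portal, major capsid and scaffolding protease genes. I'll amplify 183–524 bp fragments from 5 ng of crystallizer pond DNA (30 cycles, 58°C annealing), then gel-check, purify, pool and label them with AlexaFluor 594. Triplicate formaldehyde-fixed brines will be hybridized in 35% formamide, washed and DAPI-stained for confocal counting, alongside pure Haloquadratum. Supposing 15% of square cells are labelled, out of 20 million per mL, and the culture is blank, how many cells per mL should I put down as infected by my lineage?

I get 3 million labelled cells per mL from 15% of 20 million square cells, but I need to ask what the probes recognise. The primers target genes conserved across the group, and the template is mixed pond DNA, so the products should include all five lineages. A clean gel band won't distinguish them. Even a probe from just one lineage would probably bind its relatives, because fragments of 183 to 524 bp tolerate considerable mismatch in 35% formamide. The blank culture shows that the probes don't stick to uninfected hosts, but says nothing about lineage specificity.

Could I just divide by five? That gives 600,000 per mL, but assumes that similar viral abundance means similar numbers of infected cells. Differences in burst size, latent period or decay could shift that severalfold, and coinfection would raise each lineage's share.

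I would record about 3 million cells per mL as detectably infected by the virus group. For your lineage, I would give roughly 600,000 per mL only as an estimate assuming equal shares, since this assay doesn't measure it. A real count needs probes against a region unique to your lineage, validated against the other four, or lineage-specific PCR on single sorted cells.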